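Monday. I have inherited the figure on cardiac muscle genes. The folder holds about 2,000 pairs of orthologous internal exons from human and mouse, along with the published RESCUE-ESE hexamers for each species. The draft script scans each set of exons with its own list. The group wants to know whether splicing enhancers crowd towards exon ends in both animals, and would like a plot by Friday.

Could using separate lists manufacture a difference? That happens when one has odd base composition and contradicts the boundary trends measured without motifs. The zebrafish list does this, being C-rich, A-poor and biased towards amino acids avoided near the fish's mammal-like exon ends.

My lists are human and mouse, though. Both are A-rich, and both favour amino acids preferred near boundaries, so they already meet both requirements. I will keep the script, divide matches by hexamer windows, and plot each flank against the core for each species.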